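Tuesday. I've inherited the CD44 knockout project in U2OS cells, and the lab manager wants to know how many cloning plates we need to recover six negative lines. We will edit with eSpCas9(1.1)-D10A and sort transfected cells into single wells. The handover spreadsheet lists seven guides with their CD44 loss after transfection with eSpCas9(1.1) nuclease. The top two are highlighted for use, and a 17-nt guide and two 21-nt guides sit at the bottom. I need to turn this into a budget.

Each number arose from one guide directing both HNH and RuvC to cut. Our clones will come from two HNH nicks, so this sheet gives me neither their yield nor the best pair. A bottom-ranked guide, whatever its length, might work well beside a strong one. That has only been shown at a few targets, so I'll check ours before budgeting.

I'll keep all seven and test every opposite-strand, PAM-out pair within about 100 bp using our nickase. I need three independent transfections, constant DNA, and non-targeting and single-guide controls. My score will be (CD44-negative fraction on day 10 − background) / transfected fraction on day 3. A guide goes only if all its pairs clearly lose. Then I'll repeat the leaders and sequence across their nicks.

The winner's score roughly estimates knockout among transfected cells. Wells needed will be about 6 / (score × fraction of wells that grow), plus a margin for chance and failed validation. I'll tell the manager that the plate count follows the pair screen.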